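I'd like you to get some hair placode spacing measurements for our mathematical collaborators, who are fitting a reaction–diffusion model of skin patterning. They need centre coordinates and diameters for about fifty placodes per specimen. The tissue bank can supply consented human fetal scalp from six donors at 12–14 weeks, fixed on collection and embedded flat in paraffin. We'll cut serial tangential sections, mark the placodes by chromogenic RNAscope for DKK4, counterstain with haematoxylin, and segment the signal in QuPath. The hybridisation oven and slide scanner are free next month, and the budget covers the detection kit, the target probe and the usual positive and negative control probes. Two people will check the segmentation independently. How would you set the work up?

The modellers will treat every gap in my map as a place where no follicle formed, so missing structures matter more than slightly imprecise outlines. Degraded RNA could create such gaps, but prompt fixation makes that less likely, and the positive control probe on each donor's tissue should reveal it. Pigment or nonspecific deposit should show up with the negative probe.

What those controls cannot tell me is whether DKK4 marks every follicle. They cannot even tell me whether it marks any. What evidence is there for this marker in human skin, as opposed to the mouse skin where it is familiar? Thinking alone gets me only as far as that doubt. The rest had to be discovered at the microscope: in human fetal skin fixed without culture, placodes generally show no usable DKK4 signal, while EDAR, FGF20 and SHH stain them well. That rests on limited work and does not exclude trace expression, but traces would give QuPath nothing to segment. An RT-PCR band would not reassure me either, since it can come from transcripts too scarce to see in sections.

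I'll order EDAR in place of DKK4 and first stain sections from the youngest and oldest specimens, checking that visible placodes carry signal. Then I'll stain and register the series, mapping about fifty neighbouring placodes per donor and including any older follicles by morphology. Both checkers will review the centres and EDAR domain diameters before I send them on.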